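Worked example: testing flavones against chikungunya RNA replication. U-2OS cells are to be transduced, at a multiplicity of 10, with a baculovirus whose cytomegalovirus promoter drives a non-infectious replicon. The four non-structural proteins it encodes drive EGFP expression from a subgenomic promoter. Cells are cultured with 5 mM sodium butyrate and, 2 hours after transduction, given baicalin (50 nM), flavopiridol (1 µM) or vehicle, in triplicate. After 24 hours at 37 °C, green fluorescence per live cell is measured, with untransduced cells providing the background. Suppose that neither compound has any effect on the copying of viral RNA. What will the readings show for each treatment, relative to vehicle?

Fluorescence here depends on two stages. Host RNA polymerase II must first transcribe the replicon from the cytomegalovirus promoter. Only then can the non-structural proteins be made, copy the RNA and produce the subgenomic EGFP message. Blocking either stage lowers the signal.

Could either compound block the first stage at the dose used? Flavopiridol inhibits CDK9, the kinase that releases paused polymerase II into elongation, and a few hundred nanomolar is roughly enough to shut down most of this transcription. At 1 µM, added just two hours after transduction, it arrives while the baculovirus DNA is still reaching the nucleus and beginning to be expressed. Any replicon RNA that escaped earlier could still amplify, but most launches will be prevented. Butyrate cannot bypass this block, and counting only live cells does not correct for it. Baicalin has no comparable potency against transcription, and 50 nM is far below the micromolar concentrations at which it usually affects cells.

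To separate the stages, we would test the compounds on a baculovirus expressing EGFP directly from the same promoter, and on cells transfected with replicon RNA made in vitro.

Baicalin will therefore read about the same as vehicle, while flavopiridol will read far lower, possibly near the untransduced background. Flavopiridol will look like a strong replication inhibitor even though it has no effect on the copying of viral RNA.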